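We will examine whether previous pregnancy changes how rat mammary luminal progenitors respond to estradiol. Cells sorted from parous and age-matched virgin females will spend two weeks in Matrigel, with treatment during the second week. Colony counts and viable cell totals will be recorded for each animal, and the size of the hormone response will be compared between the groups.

The main analysis will use gels containing only progenitors, at 50,000 per well. Human progenitors can maintain their frequency at this density. Adding irradiated fibroblasts can elevate it enough to conceal most of a twofold estradiol effect, which here could make both groups appear equally unresponsive.

All arms will be read in identical colony assays on feeders. For each rat, we will divide colonies by epithelial cells plated and take the log ratio of 10 nM estradiol to vehicle. These values will be compared between groups. Vehicle frequencies well above input will be flagged, and 500 nM fulvestrant, alone and with estradiol, will test receptor dependence.

Signaling will be assessed from Pgr, Greb1, H19 and Esr1 in combination after 24 hours, with day-seven sampling where material permits. PGR is normally inducible in human cultures, but no rat will be excluded simply for unchanged Pgr and Tff1.

The human evidence is modest, conflicts between laboratories, and may not transfer. A pilot will therefore check unsupported survival and compare zero with 200,000 feeders, holding progenitor numbers fixed.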